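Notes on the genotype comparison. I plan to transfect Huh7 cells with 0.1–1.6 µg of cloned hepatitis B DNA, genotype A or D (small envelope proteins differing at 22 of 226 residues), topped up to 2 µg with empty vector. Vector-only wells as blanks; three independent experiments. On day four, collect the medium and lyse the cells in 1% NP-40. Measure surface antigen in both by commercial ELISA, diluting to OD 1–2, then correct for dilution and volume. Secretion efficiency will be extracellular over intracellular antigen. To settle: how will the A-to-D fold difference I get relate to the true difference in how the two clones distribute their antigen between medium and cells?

The measured fold difference should approximate the true one, since each clone's secreted antigen is compared with its own retained antigen.

With 22 residues differing, the kit's antibodies could well detect one genotype better than the other. However, that factor enters both numerator and denominator. If D reads at half the efficiency of A, its medium and lysate values both halve, and its secretion ratio is unchanged. Likewise, if NP-40 or incomplete folding lowers the lysate signal similarly for both clones, both ratios shift together and the fold difference survives.

To distort the comparison, the antibodies would have to favour one genotype substantially more in lysate than in medium. Nothing here points to that. Each clone has the same sequence in both fractions, the detergent is mild and is diluted before assay, and reading everything at OD 1–2 keeps samples on the same part of the response curve.

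I will compare blank-subtracted ratios at matched DNA doses and take the A-to-D fold difference as a fair estimate of the difference in antigen distribution, within the scatter of the three experiments.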